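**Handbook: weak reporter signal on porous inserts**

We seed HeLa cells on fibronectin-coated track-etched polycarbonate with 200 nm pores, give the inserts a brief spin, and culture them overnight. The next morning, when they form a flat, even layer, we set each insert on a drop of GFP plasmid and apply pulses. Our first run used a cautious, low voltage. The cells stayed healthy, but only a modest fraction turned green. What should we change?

Most people would raise the voltage first, and here that is sensible.

1. Keep the fibronectin. Polycarbonate, even with fibronectin, can deliver very little when cells are pulsed within minutes of being spun down, probably because they have not sealed over the pores. That situation calls for alumina. These cells have had all night to adhere and spread.
2. Increase the voltage in small steps, because the pulses have not been optimised.
3. Measure expression and absolute cell count at 48 hours, because stronger pulses can cost cells.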